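In zebrafish, Repbase's supposedly autonomous Mutator entries have badly fragmented reading frames and neither match nor align with transposases of Mutator-like elements (MULEs). Sequences labelled as MULEs in horse and lancelet also lack a detectable MULE transposase. If you count transposons by superfamily straight from library labels, you could report thousands of Mutator copies where none is confirmed.

The zebrafish entries are likely misidentified, though they could be true MULEs too decayed to recognise. RepeatMasker passes each library label to every hit, so stricter score thresholds and fragment merging cannot correct a wrong label.

Many autonomous Mutator entries from plants, fungi, oomycetes and invertebrates do carry MULE transposases, and families already verified this way can be counted directly. The library is also fine as it stands for masking, totalling repeat content or counting a named family without claiming its superfamily. Whether the problem extends to other superfamilies, de novo libraries or newer Repbase releases is not established, so check the transposases of unverified families that dominate your counts.

Translate each family's consensus in six frames and search it against trusted transposases from diverse MULEs and other superfamilies, including hAT and P. Keep the entries being tested out of the references. Run intact and decayed known MULEs, also withheld, as controls. If they fail too, a non-match cannot show that the label is wrong.

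One way to inspect candidates is to add them to a curated alignment of the catalytic DDE domain using MUSCLE's profile option, then place those that align in a maximum-likelihood tree. Do not require terminal inverted repeats, which range from undetectable to hundreds of bases in true MULEs.

Many genuine nonautonomous elements, common in plants, have no transposase and will fail a domain check. For these, first try linking them to a validated family through shared termini, supported by matching target site duplication length, typically 8–11 bp in MULEs.

Keep the Mutator label where the DDE domain best matches MULEs or the family clearly links to a validated one. Reclassify families that clearly match another superfamily, and list the remaining hits separately as unconfirmed. If no family passes, write "none confirmed", since zero would claim absence. Above all, check each family against its superfamily's transposase catalytic domain before you count its hits under that name.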